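What could a solvent have in common with a broth buffer?

Pyridine is meant merely to dissolve the ingredients when chemists attach a sugar to an alcohol by a phosphate bridge. But so much is present that a reactive sugar can bond to the solvent instead, at the product's expense.

Concentrated phosphate is meant merely to hold a culture's acidity steady. Yet bacteria that tolerate it alone can become much more sensitive to organic acids in its presence, possibly because of the extra salt load. Both supposed bystanders shape the result.

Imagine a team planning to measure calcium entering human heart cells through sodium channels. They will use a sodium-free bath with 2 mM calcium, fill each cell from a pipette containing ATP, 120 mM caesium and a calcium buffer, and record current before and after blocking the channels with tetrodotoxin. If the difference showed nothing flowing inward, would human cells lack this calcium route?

Again, an accessory is far more plentiful than the substance under study, and what each particle rarely does, a crowd can do often. Caesium, added to silence potassium channels, occupies the place of the solvent and buffer. It occasionally slips out through sodium channels, offsetting the charge that calcium brings in. The blocker halts both movements, so a working route could look missing.

At the tip of the mouse heart, escaping caesium hides this calcium current altogether. Whether it does so in people remains unsettled. To find out, the team should replace it with 150 mM N-methyl-D-glucamine, an ion too bulky to pass, adjusting to pH 7.3 with hydrochloric acid and excluding sodium and potassium too. A masked current should then show up in the same subtraction.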